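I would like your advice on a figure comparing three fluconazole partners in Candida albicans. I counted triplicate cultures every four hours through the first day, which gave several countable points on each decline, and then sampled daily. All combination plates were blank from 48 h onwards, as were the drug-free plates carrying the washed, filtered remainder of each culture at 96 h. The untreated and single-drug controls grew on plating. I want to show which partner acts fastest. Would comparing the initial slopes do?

Go ahead and compare the initial slopes. Plot log₁₀ CFU/ml against hours, choose a common interval over which the declines are roughly straight and the plates countable, and fit each replicate separately. Reverse the sign of each slope to give logs killed per hour. Report the mean and its uncertainty for each partner, and mention any lag before killing starts. Show blank plates at the detection limit with a distinct symbol, leaving them out of the fit.

Early rates are a poor guide when survivors recover later. Fluconazole with cyclosporin A, for example, can give a large first-day drop followed by regrowth by 72 h, which is why claims of lasting killing rest on late counts. You followed your cultures beyond that point and recovered nothing from the entire remaining volume. All three partners therefore gave sustained killing under these conditions, and no rebound is hiding behind the slopes.

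Put the late results in the legend, and name the steepest curve as the fastest if its lead exceeds the variation between replicates.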